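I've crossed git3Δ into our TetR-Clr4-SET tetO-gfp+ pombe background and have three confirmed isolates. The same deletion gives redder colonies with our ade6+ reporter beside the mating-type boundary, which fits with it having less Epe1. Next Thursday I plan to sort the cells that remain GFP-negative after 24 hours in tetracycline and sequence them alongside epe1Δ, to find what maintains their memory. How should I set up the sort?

Hold the booking until you have run all three isolates without tetracycline. Despite your red colonies, git3Δ is likely to be poorly silenced at tetO-gfp+ already, whereas epe1Δ starts silent. That expectation has little evidence behind it and no known mechanism, so see how large the defect is in your hands.

Draw the off gate at the 99th percentile of a GFP-free strain, then compare entire histograms with silenced wild type and an unsilenced control. If they match wild type, use final off fraction / initial off fraction, by generations and by hours.

If they are shifted, record defective initial silencing, with inheritance undetermined, and cancel the late sort. Those dark cells could simply be the dim tail of a poorly silenced culture. Normalizing to time zero would not give them the chromatin that epe1Δ started with.

Should you see a separate off peak, I would try sorting it before release, checking H3K9 methylation by ChIP, and growing it with and without tetracycline. Any conclusion would concern just those cells.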